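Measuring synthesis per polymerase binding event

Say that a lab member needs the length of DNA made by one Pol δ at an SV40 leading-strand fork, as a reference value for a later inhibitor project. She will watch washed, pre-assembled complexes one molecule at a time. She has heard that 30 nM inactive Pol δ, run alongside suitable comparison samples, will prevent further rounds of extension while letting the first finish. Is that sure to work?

Yes. At these forks and this concentration, inactive Pol δ takes the resident's place only once it has dissociated. The seconds-long lifetime of Pol δ–PCNA alone is no reason to reject the trap, since with T-antigen it remains for minutes, pauses included. Uninterrupted runs do measure longer with added polymerase, so a trap-only experiment would not give the unperturbed run length.

1. Use Pol δ carrying p125 substitutions D515V, D602A, D757A and E795A. It can neither extend nor degrade the product.

2. Load 30 nM active Pol δ, 30 nM ΔN-RFC and 200 nM PCNA for 5 minutes with 10 mM magnesium acetate and 3 mM ATP. Maintain 100 μM dATP and dGTP throughout. Withhold the trap, which would inhibit if present first.

3. Load 20 nM T-antigen for 10 minutes without magnesium or ATP, then wash with 15 chamber volumes. This removes free polymerase that could contribute a second round.

4. Start at 32°C by restoring magnesium and ATP together with 30 nM trap, 400 nM E. coli SSB and 100 μM dNTPs. Record until synthesis ends, so that a pause is not counted as the finish.

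5. Repeat with 30 nM active Pol δ and again with no competitor. These are the essential comparisons. The former shows the effect of extra polymerase that can still synthesize, and the latter shows what the resident achieves unaided.

6. Record T-antigen alone with and without trap, because the inactive enzyme also lengthens unwinding somewhat.

7. Measure both individual uninterrupted runs and total length across pauses. One binding event can span several runs, and the total is less affected by competitor.

For the inhibitor project, take total length with the trap as the reference, list the competitor-free value beside it, and hold the trap at 30 nM throughout.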